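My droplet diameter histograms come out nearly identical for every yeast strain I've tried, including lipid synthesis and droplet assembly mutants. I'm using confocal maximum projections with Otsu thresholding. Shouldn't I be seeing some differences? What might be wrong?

Yes, some should differ, especially seipin mutants, so I'd suspect the measurement. Many yeast droplets are near the confocal resolution limit of roughly 250 nm and all blur to a similar width. Projection also merges neighbours, while Otsu shifts its threshold with each image.

Image 100 nm beads with the same settings. If they come out nearly as wide as your droplets, resolution is the limit. Then hand-measure wild type and sei1Δ in single slices. If those differ, fix the segmentation, checking that size or circularity filters aren't discarding giants and clusters.

Next time, use stationary cells in minimal medium, 70 nm pixels and 0.2 µm steps without saturation. Segment in 3D and report counts and integrated intensity per droplet. For true sizes of small droplets, use electron microscopy.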